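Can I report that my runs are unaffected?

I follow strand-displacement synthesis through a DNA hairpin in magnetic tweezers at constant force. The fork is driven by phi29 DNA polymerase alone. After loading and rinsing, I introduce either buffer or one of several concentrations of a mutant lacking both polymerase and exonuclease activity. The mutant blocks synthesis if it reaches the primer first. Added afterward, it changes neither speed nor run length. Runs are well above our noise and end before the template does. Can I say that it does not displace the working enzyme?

A flat claim of no displacement would overstate your precision, but "no detectable displacement over this concentration range" is right.

Unchanged runs are ambiguous when a separate helicase drives the fork. An inactive polymerase may bind and stabilize that helicase, and the resulting gain can conceal losses from displacement. Sorting that out takes a matched active-enzyme series and helicase-only controls. Your polymerase opens the hairpin by itself, so there is no helicase to stabilize, and simple competition is the appropriate model.

Fit the resolved run lengths at each concentration c to an exponential to obtain the mean L. Using the measured speed v, fit v/L = k₀ + k_ex·c, with the spontaneous stopping rate k₀ held constant across concentrations. Bootstrap over molecules, and report the upper confidence limit on the slope k_ex as your bound on displacement.

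Your order-of-addition control already shows that the mutant can occupy a primer. State the force and concentration range, and go ahead with the conclusion.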